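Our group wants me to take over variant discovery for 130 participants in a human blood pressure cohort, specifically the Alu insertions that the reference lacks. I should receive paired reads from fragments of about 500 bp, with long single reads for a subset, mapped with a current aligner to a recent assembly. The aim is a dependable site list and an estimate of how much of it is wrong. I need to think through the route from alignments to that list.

The usual approach is to trim a little around annotated Alus and trust the rest once a random PCR sample passes, but that leaves two kinds of error. In human data, candidates near 7SL RNA annotations are often false, and they are few enough for random sampling to miss. Also, read pairs flanking reference Alus look like insertion support. The first point rests on PCR of gene-interrupting candidates without a matched control group, and the second on inspected alignments. Both come from an older aligner and reference, and I'll assume they apply to mine.

For pairs, I'll mask 500 bp, my fragment length, on either side of each reference Alu. I'll pool support across participants and demand two or more fragments at each of the 5′ and 3′ breakpoints.

For long split reads, one fragment crossing either breakpoint will do. They span the junction itself, so they get no Alu pad.

I'll combine calls lying within 100 bp, taking split-read coordinates first. Then comes the step I could most easily forget, which is dropping every candidate within 200 bp of 7SL. I have to pull those annotations from RepeatMasker's srpRNA class, since selecting Alus won't include them. This should leave the bulk of the list intact, though what the masks cost in real insertions is unknown.

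For the error estimate I'll PCR a random sample. Gene-interrupting candidates will get their own PCR set, because a good overall rate can hide a bad subgroup.

Since my pipeline differs, I'll also plot unmasked candidate density against distance to 7SL and to reference Alus, separately for each evidence type. I expect any excess to fall inside my masks. I'll PCR a few calls from any excess and, if they are false, make the mask cover that distance. Otherwise I'll release the list with 200 bp excluded around 7SL and the 500 bp Alu pad on pairs alone.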